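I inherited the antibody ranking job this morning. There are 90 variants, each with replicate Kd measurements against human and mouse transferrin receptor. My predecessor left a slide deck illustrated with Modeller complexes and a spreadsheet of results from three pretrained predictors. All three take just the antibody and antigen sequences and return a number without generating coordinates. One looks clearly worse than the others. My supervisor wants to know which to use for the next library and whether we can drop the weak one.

The first thing is to trace what each predictor actually reads, because that determines what a poor result means. If they read modeled complexes, I would be judging each one jointly with the modeling program. Errors shared across models can outlast minimization, repair and averaging, so I'd want ensembles from two builders, including Rosetta, before discarding anything. But these read only sequences. The Modeller complexes are illustrations, and replacing them would not alter a single prediction. A straightforward comparison will do.

I'll set aside about a quarter of the variants now, keeping each variant's human and mouse measurements together. I'll also check that none of our measurements went into training these predictors.

Next I'll convert the affinities using ΔG = RT ln Kd, with Kd in molar units and T at the assay temperature, and orient the predictions so that lower means tighter. I'll plot them and calculate correlations for the human and mouse receptors separately. Pooling can wait, since an offset between antigens could hide or even reverse a trend.

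I also need to know how well anything could do on these data. I'll estimate the error in ΔG from the replicates, add independent Gaussian noise of that size to two copies of the measurements, and correlate the copies. Averaging over a thousand repeats will give me an approximate ceiling.

To compare predictors, I'll draw variants with replacement, use the same draw for all three, and look at the intervals on the differences in correlation. Then I'll check the leader on the variants I put aside. If the weak one stays clearly behind, it goes, with no structural work needed. If the other two are indistinguishable, I'll take the easier one to run.

For the library itself, I'll recommend a generous and varied selection, since even a respectable correlation leaves many individual variants misranked.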